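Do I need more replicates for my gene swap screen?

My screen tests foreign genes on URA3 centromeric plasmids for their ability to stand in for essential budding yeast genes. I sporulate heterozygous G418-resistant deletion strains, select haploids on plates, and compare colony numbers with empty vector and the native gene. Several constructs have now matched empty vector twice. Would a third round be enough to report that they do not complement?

Best answer: Put that effort into dissecting tetrads. Another round would share the same blind spot, since weak rescue can disappear among background colonies. About a third of real rescue may go unseen, and even native genes sometimes score negative.

For every negative or doubtful construct, whatever its native control did, lay out twenty tetrads on rich, nonselective medium. Do likewise for both controls. A week later, test all survivors on G418, 5-FOA and plates lacking uracil. Growth on G418 identifies the deletion, while growth without uracil and failure on 5-FOA show a plasmid the cell cannot lose. Recurring spores with that pattern establish complementation, even when they are minute or only three spores in the tetrad grew.

To report a negative, you need no rescued spores after collecting around fifteen wild-type plasmid carriers. You also need rescue by the native gene and no surviving empty-vector deletion spores. Otherwise the question stays open.

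Support for the one-third figure is slim, and not every lab sees this, so tally your own disagreements between assays. If you only want a few working swaps, you can skip the extra work and describe the rest as untested by dissection.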